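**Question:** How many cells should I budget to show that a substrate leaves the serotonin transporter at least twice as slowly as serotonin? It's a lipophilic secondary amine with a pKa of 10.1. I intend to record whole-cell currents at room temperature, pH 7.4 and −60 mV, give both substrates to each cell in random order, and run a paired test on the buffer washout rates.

**Best answer:** Before counting cells, notice that your two compounds differ in how easily they get through a membrane, as well as in how they bind. When one treatment soaks into the preparation, its washout includes the time taken to soak out again. That bias repeats in every replicate, so a larger sample only makes you surer of it.

Here the cytoplasm can fill with amine that arrives as neutral base, then feed it back to the transporters during the wash. You could get a convincing twofold difference with no slow release behind it. Reports from different labs disagree, so spend your first cells finding out whether this affects you.

Make pH 5.5 (10 mM MES) your standard bath from the first recording, with the pipette at 7.2. Acid reduces entry, but a slow tail in buffer can still be escaping amine binding again. You therefore need four conditions: each substrate followed by buffer, and each followed directly by 100 µM cocaine at pH 5.5. Apply five to ten times Km for five seconds, exchange within 100 ms, and fit single exponentials. About five cells per condition is a reasonable pilot.

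Base the final sample size on the rates and scatter in cocaine. There may be no difference left to detect. If both decay near 3 s⁻¹, the potassium-dependent return step is setting the pace, and you should report that neither off-rate is resolved.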